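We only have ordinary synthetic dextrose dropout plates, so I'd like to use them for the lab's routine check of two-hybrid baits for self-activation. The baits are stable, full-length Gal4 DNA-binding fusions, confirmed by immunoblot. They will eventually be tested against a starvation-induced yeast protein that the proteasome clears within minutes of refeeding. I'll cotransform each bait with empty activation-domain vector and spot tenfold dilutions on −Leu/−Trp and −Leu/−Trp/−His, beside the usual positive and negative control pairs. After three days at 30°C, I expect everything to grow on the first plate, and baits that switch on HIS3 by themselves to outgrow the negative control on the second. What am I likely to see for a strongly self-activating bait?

The outcome depends on whether anything in the plates or plasmids prevents a self-activating bait from switching on HIS3.

Dextrose is a carbon source, but it also represses the native galactose system. In standard Gal4 two-hybrid strains, however, GAL4 and GAL80 are deleted, the fusions are expressed from constitutive promoters, and the reporters are built to work on glucose. The positive control pair will confirm this on the same plates.

Dextrose medium also keeps cells fed, so the starvation-induced partner could be rapidly degraded. That matters for the eventual interaction test, but the partner is absent here. Self-activation requires only the bait, which is known to be stable and full length. The empty vector supplies its selectable marker and an activation domain with no means of its own to reach the reporter.

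Leaky HIS3 expression, with no 3-aminotriazole mentioned, could give background growth, and carried-over histidine could support a few divisions in the densest spots. Both affect the negative control too, and neither should mimic vigorous growth across a tenfold dilution series.

Finally, a strong activator can slow growth by tying up transcription machinery. Any such burden would also appear on −Leu/−Trp, so it would be distinguishable from a failure to activate the reporter.

A strongly self-activating bait should therefore grow on −Leu/−Trp and also grow well into the dilute spots on −Leu/−Trp/−His, probably resembling the positive control, while the negative control shows little or no growth there. The ordinary dextrose plates are suitable, and the check can go ahead as planned.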